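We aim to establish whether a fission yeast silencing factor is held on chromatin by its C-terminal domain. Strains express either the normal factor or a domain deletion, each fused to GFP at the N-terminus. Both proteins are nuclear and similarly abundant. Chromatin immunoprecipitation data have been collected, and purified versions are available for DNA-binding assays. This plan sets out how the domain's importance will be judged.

The conclusion will rest on repeating the strain comparison with GFP at the C-terminus, or with untagged proteins and an antibody recognizing a region they share. GFP could block a secondary binding surface that the normal factor can spare but the deletion cannot. Similar abundance and nuclear localization would not reveal this.

We will calculate deletion enrichment relative to normal enrichment within each arrangement. Loss confined to one GFP position will point to tag interference, and untagged results will take precedence.

Purified proteins, with and without tags, will also be titrated against approximately 1 nM labelled DNA of 20, 40 and 60 bp under matched buffer and GC conditions. We will compare KD(deletion)/KD(normal) throughout, because a domain that looks dispensable on short DNA may matter on longer DNA.

A requirement will be declared only if binding fails across arrangements and lengths. If only the original strains can be tested, the claim will cover those fusions alone and acknowledge possible interference. Direct evidence for this artefact in chromatin assays is thin, so these comparisons will serve as our check.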